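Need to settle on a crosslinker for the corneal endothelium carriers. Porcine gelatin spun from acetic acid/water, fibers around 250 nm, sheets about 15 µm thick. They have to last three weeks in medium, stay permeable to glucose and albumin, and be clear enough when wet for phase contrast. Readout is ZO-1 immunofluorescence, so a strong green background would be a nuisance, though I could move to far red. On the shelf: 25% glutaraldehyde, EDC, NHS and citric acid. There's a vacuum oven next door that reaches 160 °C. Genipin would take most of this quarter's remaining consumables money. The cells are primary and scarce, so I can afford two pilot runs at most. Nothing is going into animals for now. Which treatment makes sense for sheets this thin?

Use EDC/NHS in 95% ethanol. The ethanol limits swelling while the fibers crosslink, the treatment adds little autofluorescence, and well crosslinked sheets should last three weeks. You can keep your green channel and skip the genipin, which turns gelatin blue and fluoresces in the red.

1. Dry the sheets overnight over desiccant and clamp them in rings, because 15 µm gelatin curls and shrinks when unsupported.
2. Prepare 50 mM EDC and 20 mM NHS just before use, about 9.6 mg/mL of EDC hydrochloride and 2.3 mg/mL of NHS. Let the EDC bottle warm before opening, since moisture spoils it.
3. Immerse for 24 hours at room temperature in a sealed dish, allowing a few milliliters per carrier.
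4. Rinse in ethanol, disinfect in 70% ethanol for 30 minutes, wash thoroughly in sterile PBS, and soak overnight in medium.

Before using any cells, compare 10, 25 and 50 mM EDC at the same NHS ratio. Hold the sheets in medium at 37 °C for three weeks, check glucose and albumin passage against an empty ring, and image a blank taken through your staining protocol. Wet clarity is the least certain requirement, because 250 nm fibers still scatter light, so try viewing any spare cell line through them. If they are hazy, spin thinner or try 90% ethanol, where slight fusion can improve clarity at some cost in permeability.

The best alternative is the vacuum oven, at 140 to 150 °C for 48 hours. Heat alone crosslinks more lightly, so I'd use it before EDC if the fibers fuse or the sheets weaken early. Citric acid also needs heat curing and offers little advantage here. Glutaraldehyde vapor is the last resort for durability, with a glycine quench and far red detection.

Spend the first pilot on your two best conditions, alongside cells on your usual coated surface, and keep the second to confirm the winner with a fresh spin.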